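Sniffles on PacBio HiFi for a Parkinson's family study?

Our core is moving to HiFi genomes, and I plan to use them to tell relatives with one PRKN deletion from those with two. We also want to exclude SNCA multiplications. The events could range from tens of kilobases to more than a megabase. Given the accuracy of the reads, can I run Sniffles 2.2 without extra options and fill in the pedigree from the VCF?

Events much longer than a read leave two traces, split alignments at their junctions and altered depth between them. Sniffles builds candidates from the alignments, then filters long ones on coverage. With Nanopore reads, that filter can eliminate the larger of two PRKN deletions, turning a compound heterozygote into an apparent carrier. HiFi data may or may not fare better, so try a known large-variant sample first.

Call each relative with defaults and again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, the settings that restore the deletion in Nanopore data. Treat additions as provisional until IGV shows junction reads and the right depth.

Next, plot both genes with flanking sequence. Half the diploid depth suggests a heterozygous deletion, 1.5 times a duplication, and double a triplication. Large SNCA gains remain uncalled in Nanopore data after tuning or NGMLR realignment, so use optical mapping for those and for any shift whose boundaries match no call.

Fill in each person's pedigree symbol only after both runs, with every clear shift resolved.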